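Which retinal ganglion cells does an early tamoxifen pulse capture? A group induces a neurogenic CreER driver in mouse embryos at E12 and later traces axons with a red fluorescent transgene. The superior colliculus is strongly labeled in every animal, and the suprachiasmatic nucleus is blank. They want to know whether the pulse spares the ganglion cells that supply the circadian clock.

Start from what produces fluorescence. For cell type i and reporter r, the axonal signal is roughly

S(i,r) = N(i) × p(i) × v(i,r),

where N is the number of neurons, p is the fraction recombined, and v is the visible signal per recombined neuron.

The question concerns p, but a blank target follows equally from p = 0 or v = 0. Because v belongs to the pairing of reporter and cell type, additional animals preserve the ambiguity.

To resolve it, vary the factors separately. First make p large. Use a broadly expressed, directly Cre-dependent nuclear reporter with melanopsin staining to find an induction that captures the clock-projecting class well. Test the red reporter under that induction. Continued darkness implies that v is near zero, making the original blank uninformative.

Next change the reporter to one at another locus, holding driver, dose and E12 timing fixed. Suprachiasmatic axons traceable to labeled retinal cells, with local neurons ruled out, establish that p exceeds zero.

Sparing is supported only when reporters shown to display this pathway leave it blank after the E12 pulse.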